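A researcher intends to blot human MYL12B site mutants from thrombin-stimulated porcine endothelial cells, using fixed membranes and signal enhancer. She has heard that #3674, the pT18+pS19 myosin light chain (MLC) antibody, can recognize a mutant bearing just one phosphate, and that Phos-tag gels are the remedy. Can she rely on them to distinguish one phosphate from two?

Yes, as follows from how a band arises.

1. With T18 and S19 available, MLC can carry neither phosphate, either one, or both. S19A leaves only T18 of this pair.
2. Ordinary SDS-PAGE brings these forms to one position, leaving the antibody as the sole evidence of phosphate number.
3. Although #3674 selects di-phosphorylated MLC in native lysates, it also binds S19A phosphorylated only at T18. A band therefore fits either count.
4. Phos-tag binds phosphate groups and slows MLC in the gel, producing bands with zero, one and two phosphates in ascending order.
5. This separation precedes probing, so the antibody's preferences cannot change a band's position.

To assign those positions, she should run stimulated wild-type, S19A, T18A/S19A and vector lysates on both gel types, probing parallel blots with #3674 and a total-MLC antibody. Wild type supplies the ladder, vector marks endogenous protein, and the double mutant tests dependence on T18.

She should report S19A signal as pT18 alone when it sits on the one-phosphate rung and the double mutant lacks it.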